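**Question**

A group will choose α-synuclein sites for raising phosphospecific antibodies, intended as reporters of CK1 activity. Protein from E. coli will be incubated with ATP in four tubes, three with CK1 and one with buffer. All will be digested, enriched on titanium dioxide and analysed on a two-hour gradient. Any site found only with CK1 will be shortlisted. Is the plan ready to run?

**Model answer**

The selection rests on absence from a single observation. Signals near a detection limit are caught on some occasions and missed on others, so the condition sampled more often acquires apparently exclusive hits by chance.

Bacterially produced α-synuclein can show just such sporadic phosphosites without added kinase, from a source that remains undetermined. A site detected one time in three escapes the lone buffer tube two times in three, while having three chances to appear with CK1. The group could therefore pay for an antibody that reports nothing about CK1. Findings differ among laboratories, so the background must be measured for this batch.

The plan needs at least three substrate-plus-ATP tubes, processed identically and injected before the kinase samples. Even three will all miss that site about 30% of the time, so comparing lists is insufficient. The group should add β-casein before digestion, extract normalised peak areas from every run whether or not the peptide was identified, and shortlist only sites that rise reproducibly above the controls.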